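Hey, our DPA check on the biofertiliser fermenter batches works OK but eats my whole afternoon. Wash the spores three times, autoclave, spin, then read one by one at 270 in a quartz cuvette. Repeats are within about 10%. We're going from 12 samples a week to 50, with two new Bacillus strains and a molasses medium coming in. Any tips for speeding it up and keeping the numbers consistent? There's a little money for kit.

I'd switch to terbium fluorescence in 96-well plates, if you can get at a reader that excites near 275 nm. It's quicker and much less affected by molasses, which absorbs strongly at 270 nm. You'd need terbium chloride, black plates and a multichannel pipette.

Wash 1 mL samples twice in water, autoclave them together in screw-cap tubes for 15 minutes at 121°C, and spin. Dilute in 50 mM sodium acetate, pH 5.6, then mix 1:1 with 100 µM terbium chloride in the same buffer. Read triplicates at 545 nm emission, time-resolved if available, against 0 to 10 µM DPA standards. Keep phosphate and EDTA out, as both suppress the signal. Spike an extract from each new medium with DPA, and dilute or wash more if recovery is below about 90%.

If fluorescence is out of reach, UV-transparent plates in an absorbance reader will still save time, or a sipper cell if you only have the spectrophotometer. Keep all three washes in that case, and check the background using an early, spore-free molasses culture. Background can also differ between strains and batches, so subtract the supernatant reading of an unheated aliquot of each washed sample until you've had the new strains and medium checked against terbium or HPLC.

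For consistency, put a frozen aliquot of one reference batch through every run, and compare old and new methods on a dozen samples. Calibrate each strain against spore counts, since DPA per spore varies. You can also freeze washed pellets and run everything once or twice a week.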